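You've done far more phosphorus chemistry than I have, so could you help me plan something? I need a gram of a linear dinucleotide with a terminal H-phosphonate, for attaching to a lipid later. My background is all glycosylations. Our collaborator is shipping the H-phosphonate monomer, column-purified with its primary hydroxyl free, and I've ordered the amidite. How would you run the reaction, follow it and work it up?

I'd couple with a pyridinium salt as activator and oxidize with tert-butyl hydroperoxide, starting from 1.5 mmol of monomer after a 50 mg trial. Glycosylation-level dryness is fine. The main catch is that purified triethylammonium H-phosphonates can dissolve poorly in acetonitrile. Treatment with acid and then pyridine can fix that, so include it even with no DMT to remove, provided your protecting groups tolerate it.

1. Dissolve the monomer in 18 mL of dichloromethane. Add 10 equivalents of water and 18 mL of 6% dichloroacetic acid in dichloromethane, stir for 10 minutes, then add 18 equivalents of pyridine. Evaporate and co-evaporate three times from dry acetonitrile. Don't wash it, since the leftover pyridinium salt should be your activator. Separately, dry 1.3 to 1.5 equivalents of amidite from acetonitrile.
2. Take the monomer up in 10 mL of dry acetonitrile under argon. If it's cloudy, try adding pyridine or amine-free DMF until clear. Leave out sieves, which hide undissolved material.
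3. Add the amidite in 5 mL of acetonitrile and stir for 15 minutes at room temperature.
4. Check by phosphorus NMR. Amidite appears near 149 ppm, product phosphite near 140, and terminal H-phosphonate around 0 to 5. Add more amidite if it's gone and LCMS shows monomer remaining.
5. Add 3 equivalents of hydroperoxide in decane and stir for 30 minutes. Avoid iodine, which can also oxidize the H-phosphonate.
6. Cool, quench with aqueous bisulfite, test for peroxide and concentrate. Partition between dichloromethane and triethylammonium bicarbonate, keeping both layers.
7. Run a quick silica column with 2 to 20% methanol in dichloromethane containing 0.5% pyridine, since prolonged triethylamine exposure removes the cyanoethyl group. Use C18 if it streaks.

If the monomer already dissolves freely at 0.1 M in acetonitrile, also try skipping the acid on a small scale, co-evaporating it with 2 equivalents of pyridinium trifluoroacetate three times from dry pyridine instead.

Expect two diastereomers, with a P-H coupling around 600 to 650 Hz. Keep the DMT on for the lipid coupling and store dry at −20 °C.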